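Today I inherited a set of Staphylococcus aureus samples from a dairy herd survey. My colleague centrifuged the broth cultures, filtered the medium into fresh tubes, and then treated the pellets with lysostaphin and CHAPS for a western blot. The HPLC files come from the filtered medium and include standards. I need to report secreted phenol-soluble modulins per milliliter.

Does the lysostaphin matter here? It would if I were measuring these peptides in the pellet extract, because lysing and clearing can recover less than washing intact cells. However, the medium was already in other tubes when digestion began. Nothing released by that step ever touched my samples.

I'll proceed normally. I will integrate each peak, convert its area to mass with the matching standard curve, and divide by the volume of original medium represented in the injection. Those concentrations go into the report as peptide in the culture medium.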